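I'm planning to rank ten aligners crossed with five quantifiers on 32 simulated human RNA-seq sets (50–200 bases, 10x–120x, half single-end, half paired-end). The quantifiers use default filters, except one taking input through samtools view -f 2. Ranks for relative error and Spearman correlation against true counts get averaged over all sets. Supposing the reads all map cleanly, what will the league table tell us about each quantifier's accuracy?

The step to look at is the one that gives the quantifiers different inputs. The command samtools view -f 2 keeps only alignments flagged as properly paired. Single-end reads do not carry that flag, however cleanly they map, so that quantifier will receive no reads for 16 of your 32 sets, with all ten aligners.

On those sets it will either fail or report zero for everything. Zero counts give a relative error of 100% for every expressed gene, and Spearman correlation is undefined for a constant vector. If those runs rank last, even a tool that wins every paired-end set would average about third of five. The other four would gain places they had not earned. If the missing values are silently dropped instead, its correlation rank will rest on paired-end data alone while the others are judged on both types.

Aligners also differ in what they call a proper pair, so the filter could remove some valid paired reads. With cleanly mapping simulated data, that loss should be small next to losing half the datasets.

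As planned, the table will most likely make the filtered quantifier look mediocre or poor regardless of its real accuracy, although the order of the other four should remain broadly informative. Apply -f 2 only to paired-end sets, use -F 4 for single-end sets, and check the read counts entering each quantifier. Report the two layouts separately, and if that tool requires pairs, compare all five on the paired-end sets only.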